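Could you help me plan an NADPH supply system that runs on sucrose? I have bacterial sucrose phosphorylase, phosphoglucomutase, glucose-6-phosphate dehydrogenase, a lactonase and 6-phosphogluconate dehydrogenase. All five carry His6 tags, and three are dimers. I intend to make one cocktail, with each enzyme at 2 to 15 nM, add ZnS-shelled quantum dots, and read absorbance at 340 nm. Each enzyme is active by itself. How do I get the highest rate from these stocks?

Your absorbance trace arises from intermediates passing between enzymes. Tagged dimers link dots into clusters, where an intermediate may reach its next enzyme before escaping. Attachment is fast and tight, so the sequence of additions probably decides which enzymes sit together. Expect pathway order to give more flux than your cocktail, and reverse order to give less. The arrangement is unconfirmed and laboratories disagree on the benefit, so this plan tests it.

1. Measure each enzyme's kinetics on dots, since binding can change them, and simulate the cascade to choose ratios.
2. Put buffer and dots in a tube. Add phosphorylase, mutase, glucose-6-phosphate dehydrogenase, lactonase and finally 6-phosphogluconate dehydrogenase. Mix gently and wait 10 minutes after each.
3. In another tube, add one fifth of the dots before each enzyme, keeping that order and leaving 10 minutes between additions. This can raise flux further, presumably because fresh surface captures more enzyme.
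4. Prepare premixed and dot-free controls at identical enzyme concentrations. Give everything the same final incubation, then add sucrose, phosphate and cofactors. Read triplicates without shaking, and keep the fastest preparation.
5. Titrate dots over a wide range with enzymes fixed. More dots make larger clusters and can increase product severalfold.
6. Extrapolate each trace's linear part to the time axis. Channeling should give a lag shorter than τ = Σ Km,j/(Vj − v0). Here v0 is the phosphorylase rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate. Every Vj must exceed v0.
7. Confirm that clustering protects flux from a free enzyme competing for an intermediate, and that pooling separately loaded dots just before the assay lowers flux.

Look for gains mainly at early times and low nanomolar enzyme. If a step with little driving force stalls with its substrate far below Km, split the cascade there, purify that intermediate, and feed it concentrated to a second set of clusters.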